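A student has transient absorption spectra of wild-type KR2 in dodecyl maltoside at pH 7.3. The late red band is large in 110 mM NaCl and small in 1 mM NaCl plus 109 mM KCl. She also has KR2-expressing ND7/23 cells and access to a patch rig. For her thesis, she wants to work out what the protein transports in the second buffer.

Start from what can populate O, the intermediate behind that band. To a first approximation,

S(KCl) = B + P,

where B is the background from residual sodium, protons and ionic strength, and P is potassium's contribution. Crediting everything to sodium or protons assumes P = 0. However, KR2 pumps potassium weakly, and here potassium outnumbers sodium about a hundredfold.

Two unknowns require a second measurement. Replace potassium with non-transported N-methyl-D-glucamine (NMG), preserving the 1 mM sodium, pH, ionic strength, protein concentration and excitation. Then S(NMG) = B, giving

P = S(KCl) − S(NMG).

This is the decisive comparison. Near neutral pH, expect B to be barely detectable beside the 110 mM sodium reference. Check that P grows with potassium at fixed sodium.

Next, a difference spectrum reveals only states that absorb differently from the dark state. Sodium-free O may absorb so similarly that it cancels. That explanation is tentative, but O amplitude can change without transport changing, so absent O cannot establish proton pumping.

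Transport must therefore be measured electrically. An outward pump takes its substrate from inside, so put the three cation mixtures in the whole-cell pipette. Add trafficking signals at both termini if currents are tiny. Fit the light-off decay with two exponentials, with amplitudes A and time constants τ, and calculate

τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂).

Below saturation, more substrate speeds cycling, raising stationary current and shortening τ. Apply the same logic to protons by varying intracellular pH from 6 to 9 at low sodium, alongside a known proton pump. Unchanged current argues against proton transport, although very high affinity remains possible.

Finally, integrating A·exp(−t/τ) gives the charge Aτ. Use this to weight flash-current components when comparing them with spectra at matching sodium and pH.

Laboratories have reached mixed conclusions, so she should verify each expectation in her own samples.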